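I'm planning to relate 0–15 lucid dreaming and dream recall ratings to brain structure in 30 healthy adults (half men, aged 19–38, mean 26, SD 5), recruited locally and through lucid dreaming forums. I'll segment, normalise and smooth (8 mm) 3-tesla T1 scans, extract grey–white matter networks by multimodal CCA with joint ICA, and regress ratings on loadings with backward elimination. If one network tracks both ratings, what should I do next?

Let's follow a participant through the study. They rate their usual dreaming, wait, and lie in the scanner, perhaps getting drowsy. We aren't trying to capture a dream, and the anatomy we want is essentially stable over those minutes, so with ordinary motion checks we are measuring the intended state.

They also bring their age with them, and both grey matter and dream recall can change with it. Could that create our association? With 30 people, we need a correlation of about 0.36 for nominal significance, so age would have to correlate at about 0.6 with both loadings and ratings to produce that alone. Our participants are young adults with an SD of five years. Rough correlations of 0.4 with structure and 0.2 with ratings would contribute only 0.08. Age is therefore an unlikely explanation, and a covariate check is enough.

Now our participant wakes up at home. They can only report a lucid dream if they remember it, and a forum member may practise both journalling and lucidity. We should expect the ratings to overlap, so a network tracking both is plausible, but it does not give us two independent confirmations. Backward elimination will also make the surviving coefficients look stronger than they are.

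If the result appears, we can reasonably treat it as a candidate shared structural correlate. Next we plot loadings against each rating, marking recruitment source, and fit lucidity against that network with recall included. If the association persists, it suggests a link to lucidity beyond remembering dreams. If it fades, the shared component is the simpler reading, although 30 people cannot exclude a specific effect. We check that adding age changes little, then map the network's grey and white matter regions, fix its weights, and test that single prediction in a new sample with prospective dream diaries.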